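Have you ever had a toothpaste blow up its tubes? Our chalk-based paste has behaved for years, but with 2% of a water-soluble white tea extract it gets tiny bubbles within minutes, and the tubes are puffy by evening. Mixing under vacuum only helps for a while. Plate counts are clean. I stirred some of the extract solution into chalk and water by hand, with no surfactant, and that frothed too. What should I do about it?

Your extract is almost certainly acidic and releasing carbon dioxide from the chalk. Frothing without surfactant fits that, and minutes is too fast for microbes. Vacuum removes the gas but leaves the reaction running.

Tea catechins are barely acidic themselves, but they keep best near or below pH 4, so a commercial extract may be acidified to protect them. The likeliest culprit is therefore citric or another acid added by the supplier, followed by the tea's own acids. Products differ, so check the full ingredient list and the pH of your own lot in your process water. Then adjust a sample to about pH 8 and repeat your chalk test beside an unadjusted one. If only the unadjusted sample froths, that settles it.

I would try these fixes in order:

1. Switch to a grade without added acid, checking its solution pH first, or use much less. Around 0.1 to 0.2% is often enough for a label mention.
2. Neutralise the extract to pH 7.5 to 8 with dilute sodium hydroxide just before use, add it last and mix under vacuum. Avoid bicarbonate or carbonate, which make more gas.
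3. If you need the full 2% to stay active, move to a hydrated silica base at around pH 6.

Tea catechins oxidise and brown at chalk's alkaline pH, so watch the colour even once the gas stops. Before scaling up, hold sealed tubes at room temperature and 40 °C beside an extract-free control, checking swelling, pH and colour the next day and weekly for a month.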